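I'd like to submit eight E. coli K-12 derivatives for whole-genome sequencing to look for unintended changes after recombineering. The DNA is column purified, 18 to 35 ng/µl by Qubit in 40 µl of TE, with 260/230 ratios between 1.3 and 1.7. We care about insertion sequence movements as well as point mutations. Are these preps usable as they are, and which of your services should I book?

Your preps are probably usable for Illumina sequencing as they are, but I'd clean them up and book long reads as well. I'm not a sequencing provider, so check your facility's input requirements and ask for hybrid bacterial genome sequencing: paired 150 bp Illumina reads at 50 to 100-fold coverage, plus Nanopore at about 50-fold.

You have roughly 0.7 to 1.4 µg per sample, usually enough for both. The low 260/230 ratios suggest some guanidine carryover, although EDTA in TE also lowers them, and both can inhibit library enzymes. Do a 1× magnetic bead cleanup and elute in 20 to 25 µl of 10 mM Tris, pH 8. Repeat the Qubit, look for a 260/280 near 1.8, and check that most DNA runs above 10 to 20 kb. Re-extract any that are badly sheared or below the facility's minimum.

If money is tight, Illumina alone analyzed with breseq finds point mutations and most new IS insertions. Long reads add confidence in repeats and resolve IS-mediated inversions and other rearrangements.

Include the parent as a ninth sample, since lab K-12 stocks often differ from the reference, IS positions included. Ask for the raw FASTQ files as well as assemblies.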